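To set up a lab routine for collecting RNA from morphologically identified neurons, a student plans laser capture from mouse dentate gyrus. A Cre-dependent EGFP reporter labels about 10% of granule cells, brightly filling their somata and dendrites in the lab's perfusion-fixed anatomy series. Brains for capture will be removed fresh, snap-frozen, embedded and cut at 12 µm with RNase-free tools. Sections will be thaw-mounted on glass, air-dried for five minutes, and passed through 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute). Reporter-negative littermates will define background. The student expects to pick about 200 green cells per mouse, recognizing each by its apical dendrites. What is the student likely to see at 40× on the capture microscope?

I start with whether there will be enough cells. Granule cells are densely packed, so 10% labeling should supply far more than 200 per mouse. A 12 µm section will truncate many dendrites, but suitably oriented cells should keep a proximal stump. The quick, RNase-free dehydration is sensible for RNA.

The evidence that these cells will be bright, though, comes from perfusion-fixed tissue, and the capture tissue is unfixed. Since the EGFP fills somata and dendrites, I take it to be soluble and cytoplasmic. Perfusion crosslinks that protein in place before anything is cut. What holds it there in the capture sections? Freezing and sectioning rupture membranes, and thaw-mounting briefly makes the section liquid again. Even at a hindered diffusion coefficient of 10 µm² per second, EGFP would spread about a cell diameter within a few seconds, well before the section dries.

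Could the ethanol rescue it? It precipitates protein, but arrives after the thaw, and the 75% bath may wash out more. Full dehydration and xylene also tend to suppress EGFP fluorescence. Skipping the solvents would therefore address the dimming while leaving the leakage.

I wonder whether high expression might still leave enough. But picking requires contrast with immediate neighbors, and escaped protein would spread over exactly those neighbors, with thin dendrites losing their outline most readily. Negative littermates will define autofluorescence, but cannot tell me which cell a diffuse glow came from. Shape alone won't help, since unlabeled granule cells have apical dendrites too.

So at 40× I expect a recognizable granule cell layer with weak green haze or near-background fluorescence, few if any convincing green somata, and no dependable green dendrites. I would not expect 200 identifiable cells.

The EGFP needs immobilizing before freezing. I would switch to brief, light paraformaldehyde perfusion followed by RNase-free cryoprotection, with an RNA extraction designed for crosslinked tissue. Before making that the routine, I would use one reporter-positive mouse to confirm that dendrites remain visible on the capture microscope after dehydration, and that the captured cells yield RNA good enough for the intended assay.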